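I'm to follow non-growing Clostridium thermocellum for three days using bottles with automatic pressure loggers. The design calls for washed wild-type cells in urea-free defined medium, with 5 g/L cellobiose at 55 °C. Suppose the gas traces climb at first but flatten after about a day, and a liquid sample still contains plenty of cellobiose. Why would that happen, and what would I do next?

That is how these cells behave without nitrogen, whichever instrument watches them. Growth ends first, and fermentation winds down after about a day with roughly half the sugar still there. I can't say why. Loss of the ammonium that activates glycolytic enzymes is one untested idea, and loss of enzymes or viability would fit too.

For three days of logging, I'd stop growth through sulfur, which leaves fermentation running, even though that preference lacks a direct comparison behind it. My medium will contain urea, no sodium sulfate or sulfide, and just 0.01 g/L cysteine, a tenth of normal. I'll deoxygenate carefully, wash the cells anaerobically, and inoculate at an OD600 near 0.65. Timing begins once they have doubled about once and leveled off.

Pressure alone won't give me sugar fermented, particularly with lactate becoming a major product. I'll draw liquid samples too, and deduct half the moles of glucose released from the moles of cellobiose used. These cultures also slow quickly at 55 °C, so I'll run at 50 °C and report corrected rates between successive samples.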